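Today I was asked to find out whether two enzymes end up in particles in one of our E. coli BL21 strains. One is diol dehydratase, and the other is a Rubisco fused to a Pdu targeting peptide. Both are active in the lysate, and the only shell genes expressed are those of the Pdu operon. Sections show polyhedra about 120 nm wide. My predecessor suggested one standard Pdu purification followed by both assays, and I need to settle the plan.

Is there a population that this purification would overlook? That worry applies to cells building α-carboxysomes alongside Pdu compartments, where each type's procedure can miss the other and the culture has to be shared between them. Here, though, only Pdu shells are made. Rubisco is simply another cargo addressed to them, so a carboxysome preparation would have no carboxysomes to find. One purification is right.

I will wash the cells in the usual high-salt propanediol buffer and lyse them gently with B-PER II, lysozyme and DNase. After clarifying at 12,000 × g for 10 minutes, I will collect the particles at 20,000 × g for 20 minutes, then wash, resuspend and clear them.

Both assays go on the lysate, supernatant and final suspension, along with a shell blot and electron microscopy of the product. Because a fusion protein might aggregate and sediment by itself, I will include a shell-free control. If both activities accompany intact particles and depend on shells to do so, I will report them as compartment-associated and test enclosure by protease protection.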